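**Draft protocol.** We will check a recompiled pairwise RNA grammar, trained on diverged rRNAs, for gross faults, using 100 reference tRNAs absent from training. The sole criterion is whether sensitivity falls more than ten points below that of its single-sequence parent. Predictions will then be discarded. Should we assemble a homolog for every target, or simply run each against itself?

**Comments.** Leakage from training is the usual worry, but these targets are held out.

Self-comparison does take a predictor beyond the class it was tuned on, where inherited assumptions can skew its output. Thus a crystal-form rule for pure poly(lactic acid) inflates the crystallinity calculated for plasticized blends. This grammar probably equates conservation with pairing, and identical inputs can draw extra pairs, lowering positive predictive value by 7–10 points.

To mislead you, however, those false pairs must enter your criterion. Sensitivity counts only reference pairs recovered, and self-comparison moves it by about a point at most in the model for which this is known. Overcalling may well occur, but wouldn't explain a ten-point loss. Take the simpler route.

1. Fold each target with the parent grammar.
2. Fold each against itself with the new build.
3. Compare sensitivities, and inspect the implementation if the loss exceeds ten points.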